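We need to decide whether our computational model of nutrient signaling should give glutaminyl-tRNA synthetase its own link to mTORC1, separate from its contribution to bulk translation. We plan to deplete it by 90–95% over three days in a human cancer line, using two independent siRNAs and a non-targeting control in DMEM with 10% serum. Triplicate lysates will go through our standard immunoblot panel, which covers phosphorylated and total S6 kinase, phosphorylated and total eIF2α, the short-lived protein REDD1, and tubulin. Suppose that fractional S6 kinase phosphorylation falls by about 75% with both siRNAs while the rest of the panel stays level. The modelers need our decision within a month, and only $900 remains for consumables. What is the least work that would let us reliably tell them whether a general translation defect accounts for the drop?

My first reading is that level phospho-eIF2α and REDD1 argue against a translation defect, but I need to see whether they would have registered one.

Depleting the synthetase could leave glutamine tRNA uncharged, stalling ribosomes and activating GCN2. That should raise phospho-eIF2α, although feedback dephosphorylation could hide the rise by day three. REDD1 should fall quickly when synthesis slows, but ATF4 induces its transcription, so opposing effects could leave it level. Tubulin is too stable to help. Conversely, the remaining enzyme might sustain charging perfectly well. The panel therefore doesn't measure what I need.

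Could slower translation produce this drop anyway? Blocking elongation usually raises S6 kinase phosphorylation, by clearing REDD1 and sparing amino acids, so the direction argues against it. Level total S6 kinase excludes simple loss of substrate, and two siRNAs make an off-target effect unlikely.

I could measure synthesis by puromycin incorporation, but reduced mTORC1 activity itself lowers translation, so a decrease could be cause or consequence. I need a comparison in which translation is slowed independently by at least as much, for a similar time.

I would therefore run the planned triplicates once, adding non-targeting wells given a few low cycloheximide doses for the last two days. Every well would get a ten-minute puromycin pulse in its existing medium before lysis, since fresh medium would restimulate mTORC1. I would then run the panel plus one anti-puromycin blot, normalised to total protein. The antibody and drugs should fit within $900 and the work within three weeks.

If synthesis is preserved, or matched inhibition fails to lower S6 kinase phosphorylation, I would report that a general translation defect doesn't account for the drop. If matched inhibition reproduces it, I would withhold the separate link. I expect the former, with fairly good confidence. The modelers should mark that link as possibly indirect, because uncharged tRNA could still signal through GCN2 without a lasting change in phospho-eIF2α.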